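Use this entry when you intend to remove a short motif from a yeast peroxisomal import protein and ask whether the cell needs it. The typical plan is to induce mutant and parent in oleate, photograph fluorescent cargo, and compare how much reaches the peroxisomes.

1. If import looks normal, withhold judgment. In oleate-induced Saccharomyces cerevisiae, native Pex7 conceals the PTS2 defect of the Pex13 KPWE deletion.
2. Reduce Pex7 about tenfold in both strains, using a tetracycline riboswitch, and confirm by blot. This exposes that deletion. For other motifs it is an unproven starting point, so ease off if wild type fails.
3. Reimage PTS2 and PTS1 cargo to establish specificity.
4. Compare membrane-pellet Pex7 with total, since accumulation can show even at native expression.
5. If only mutant PTS2 import fails, report the motif as required when carrier is limiting.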